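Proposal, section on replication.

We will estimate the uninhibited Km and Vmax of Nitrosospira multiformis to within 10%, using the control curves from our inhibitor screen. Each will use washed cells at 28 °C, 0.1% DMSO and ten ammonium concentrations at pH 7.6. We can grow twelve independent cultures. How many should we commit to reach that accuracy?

Review. Before counting cultures, notice that no sample is left untouched. When the reference condition does a little of what the treatments do, every replicate inherits the shift. Psychologists meet this when a nature video, used as the neutral control for inducing detachment, itself makes viewers feel detached. Your vehicle could likewise be a weak inhibitor, and twelve cultures would then give a tight interval around values that are too low.

DMSO at 0.1% can reduce both Km and Vmax by about a tenth to a third while growth stays normal, and your species appears more sensitive than Nitrosomonas europaea. That could consume your whole error allowance. Reports are mixed and the mechanism is unknown, so begin with four cultures, each divided for full curves with and without DMSO. Calculate 95% intervals on the paired log ratios for each parameter, then exponentiate. Unless both lie within 10% of unity, leave the screen controls out. Choose the final number of cultures from the scatter among solvent-free fits.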